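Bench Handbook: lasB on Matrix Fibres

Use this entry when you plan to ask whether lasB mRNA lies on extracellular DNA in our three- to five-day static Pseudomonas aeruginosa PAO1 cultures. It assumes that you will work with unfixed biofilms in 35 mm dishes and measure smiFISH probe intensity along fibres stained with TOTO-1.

1. Cover the biofilm with 0.05–0.1 mg/mL DNase I for 30 minutes at 37°C. This step is essential, because intact fibres give no lasB signal. Partial digestion brings labelling out and boosts intensity by a factor of up to about five.
2. Rinse promptly to remove the enzyme. This limited exposure keeps the fibres visible.
3. Equilibrate and hybridise overnight as usual, since the probes can now label the fibres.
4. Wash and counterstain with 2 µM TOTO-1 for 15 minutes to locate the DNA. Some fading and fragmentation are normal, so proceed to imaging.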